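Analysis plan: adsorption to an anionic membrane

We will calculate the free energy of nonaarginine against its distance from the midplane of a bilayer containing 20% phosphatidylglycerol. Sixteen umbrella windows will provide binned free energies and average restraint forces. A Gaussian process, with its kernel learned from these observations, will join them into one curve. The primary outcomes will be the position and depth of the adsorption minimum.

Both observation noise levels will be inferred jointly with the kernel. Fixing them from trajectory statistics would drive the length scale to collapse, with approximately sixfold greater error in the curve and double the uncertainty.

The kernel will be w² exp[−(x−x′)²/(2ℓ²)], extended to derivatives. Every binned value will receive diagonal variance σf², and every force σd². Initial priors on ln ℓ, ln w, ln σf and ln σd will be broad normals scaled to our spacing, energies and forces, admitting noise well beyond sampling error.

After integrating out the window offsets, we will sample the sum of the leave-one-out score and log priors. Four dispersed No-U-Turn chains will each take 500 warmup steps and 1,000 draws. Acceptance will require R̂ under 1.01, effective sample sizes over 200 and no persistent divergences. We will also examine ℓ for collapse or multiple modes and verify that withholding data widens the bands.

Total covariance will combine the mean conditional covariance with the covariance of conditional means. Both outcomes will be taken from the averaged curve, with a statement that its intervals tend to understate error.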